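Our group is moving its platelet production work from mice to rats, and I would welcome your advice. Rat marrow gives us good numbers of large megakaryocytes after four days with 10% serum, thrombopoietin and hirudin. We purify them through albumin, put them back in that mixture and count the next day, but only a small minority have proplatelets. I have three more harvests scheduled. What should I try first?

Test the final day's medium first. Mouse megakaryocytes matured in serum form proplatelets more often when it is withdrawn directly after purification. The likely explanation is that they stop in G1, the phase in which nearly all extension happens, whereas growth medium keeps them cycling. Mouse marrow cells respond even without their customary hirudin.

Treat this as a pilot. Labs disagree even about mice, and those findings do not establish a benefit in rats.

Leave your maturation stage intact so that ploidy can build. At each harvest, wash the purified cells gently without serum and halve them. Immediately put one half in warm, serum-free DMEM and the other in your current mixture, giving both the same thrombopoietin. If cells remain, compare serum-free wells with and without hirudin.

Follow them hourly for 24 hours and express cells with beaded, tubulin-rich processes as a percentage of all megakaryocytes. Adopt the change if their actual number also rises across the three harvests and survival holds up. Keep a serum arm for structural measurements, since starvation can give more, smaller tips.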